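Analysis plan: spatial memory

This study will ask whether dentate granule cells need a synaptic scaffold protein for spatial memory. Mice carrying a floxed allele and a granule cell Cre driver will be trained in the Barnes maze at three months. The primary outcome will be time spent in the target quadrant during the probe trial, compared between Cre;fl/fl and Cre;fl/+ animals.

Before interpreting that contrast, we will compare Cre-negative fl/fl and wild-type littermates for maze performance and dentate protein staining. The primary contrast cannot expose an allele that fails without Cre, as one cassette-free Lhx5 allele does in the mouse forebrain despite detectable RNA. Affected Cre-negative mice will be genotyped for inherited deletion; if none is found, we will report an impaired allele. Equal deficits in both homozygous groups will rule out our granule cell claim. If both checks are normal, we will attribute deficits exclusive to Cre;fl/fl mice to the targeted lineage.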